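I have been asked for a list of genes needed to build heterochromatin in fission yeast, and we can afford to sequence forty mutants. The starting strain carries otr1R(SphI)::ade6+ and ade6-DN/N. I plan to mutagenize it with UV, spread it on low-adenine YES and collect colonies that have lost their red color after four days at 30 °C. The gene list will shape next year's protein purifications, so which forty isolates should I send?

The color of a desilenced colony depends on its endogenous ade6 allele. Cells with no H3K9 methylation are faint pink to nearly white with the missense allele ade6-m210, but a darker pink with our deletion. Sequencing the forty whitest could therefore leave the core heterochromatin genes off my list.

1. I will confirm our allele. Since results differ between labs, I will streak the parent, clr4∆ carrying the same reporter and allele, and a native ade6+ strain on one low-adenine YES plate, then read it after four days at 30 °C.

2. If clr4∆ is clearly pinker than the ade6+ strain, I will pick colonies of its shade and store whiter ones separately. Otherwise, I will take every pale colony. Extra whiteness does not mean extra loss, because some nearly white chaperone mutants keep subtelomeric heterochromatin.

3. I will restreak beside the controls, check growth on rich medium and start with healthy isolates, keeping the sick ones as possible silencing mutants. Vigor without adenine is a poor ranking, since chaperone mutants can outgrow clr4∆ there.

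4. I will confirm desilencing by reporter RT-qPCR. Pinks can be false hits, and even a white can have a silent reporter if misplaced heterochromatin has shut off a gene needed for pigment.

5. I will measure tlh or cenH transcripts alongside clr4∆ and an RNAi mutant. Both transcripts rise strongly with general heterochromatin loss. RNAi mutants are pink too, but usually keep these loci silent, though they sometimes express tlh.

6. I will run H3K9me2 ChIP at dg and tlh, relative to act1. Complete loss leaves background at both, whereas RNAi mutants retain the mark at tlh and about a third to half of the wild-type dg signal.

The sequencing slots will go first to verified isolates that resemble clr4∆, and the whiter collection will stay frozen as a source of other silencing factors.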